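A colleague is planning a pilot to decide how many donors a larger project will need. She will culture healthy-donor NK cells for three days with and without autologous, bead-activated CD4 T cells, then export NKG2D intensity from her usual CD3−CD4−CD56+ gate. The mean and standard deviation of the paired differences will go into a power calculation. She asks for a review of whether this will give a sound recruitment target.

Each exported intensity summarises whichever cells pass the gate. In NK-only wells, that is nearly every NK cell. In mixed wells, some 5–40% of NK cells stain for CD3 and many acquire faint CD4 staining, so the value describes only the remainder. Her paired differences would therefore combine any real NKG2D change with a change in which cells were measured. Nobody can say from this alone whether the effect or its spread would be inflated or reduced, and recruiting more donors would not repair the mismatch.

She should revise the pilot before calculating anything. After confirming NK purity, she should label the cells with 5 µM CFSE for 10 minutes at room temperature, wash them, and only then add T cells. Both arms should be gated on live, CFSE-positive singlets, with CD3-positive and CD4-dim events left in. Events with full T cell levels of CD4 should be put aside as possible doublets or contaminants.

I recommend taking the standard deviation of the paired differences from that gate and powering the project for the smallest NKG2D change she considers meaningful.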